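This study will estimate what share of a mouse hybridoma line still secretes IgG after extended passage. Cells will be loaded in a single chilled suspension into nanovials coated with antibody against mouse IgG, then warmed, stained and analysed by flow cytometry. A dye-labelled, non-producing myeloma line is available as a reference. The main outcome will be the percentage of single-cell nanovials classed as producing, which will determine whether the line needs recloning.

A quick count of IgG-positive nanovials could credit non-producers with their neighbours' antibody and make the line look more stable than it is. All cells share the loading liquid, and captured IgG survives ordinary washes.

We will therefore begin with a pilot. Labelled myeloma cells will be mixed with the hybridoma and the batch halved. One portion will receive soluble anti-mouse IgG before contact with nanovials, starting from the 25 µg/mL used in human B cell suspensions. The other will be loaded untreated. Both will be loaded on ice and rinsed on a strainer before warming, to keep blocker from competing with capture. Producers will be judged against the myeloma cells in their own tube.

Is blocking certain to help? With cultured human B cells, it can be relied on: false IgG signal appears on nanovials holding IgM-positive cells even on ice, and soluble anti-IgG reduces it, though not to nothing. For mouse hybridomas it is only worth trying. The main analysis will use blocked loading provided that the pilot shows weaker myeloma signal with the bright producers undimmed.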